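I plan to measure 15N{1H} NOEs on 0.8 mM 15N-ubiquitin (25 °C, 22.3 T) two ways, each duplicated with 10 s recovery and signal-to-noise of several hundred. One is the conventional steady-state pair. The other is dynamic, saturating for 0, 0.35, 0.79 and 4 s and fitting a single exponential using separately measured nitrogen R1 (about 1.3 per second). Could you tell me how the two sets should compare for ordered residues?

The two sets should agree within their repeatability, with similar precision and no appreciable systematic offset. Expect NOEs of roughly 0.8–0.85 for ordered residues at this field, with differences between methods of around 0.01 or less.

Both experiments measure the same limiting ratio. During saturation, the signal follows I(t) = I0[NOE + (1 − NOE)exp(−R1t)], and the conventional pair samples just its beginning and end.

Four times might seem sparse for an exponential fit, and they would be if you had to extract the rate from a signal that changes by only about 20%. With R1 supplied, however, you are fitting only the initial and final intensities, which is a linear problem. Your times cover about 0, 37, 64 and 99.4% of the change, so the first point fixes the reference and the last is essentially the plateau. There is almost no extrapolation, and an R1 error of a few percent shifts the fitted NOE by only about 0.001 or less. At your signal-to-noise, thermal error will be roughly 0.003–0.005 per determination by either method.

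The 10 s recovery is about 13 nitrogen T1 periods and is common to both experiments, so any small effect of incomplete proton recovery should be largely shared. A plot of dynamic against steady-state NOEs should lie along the identity line, with scatter much like that between your duplicates.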